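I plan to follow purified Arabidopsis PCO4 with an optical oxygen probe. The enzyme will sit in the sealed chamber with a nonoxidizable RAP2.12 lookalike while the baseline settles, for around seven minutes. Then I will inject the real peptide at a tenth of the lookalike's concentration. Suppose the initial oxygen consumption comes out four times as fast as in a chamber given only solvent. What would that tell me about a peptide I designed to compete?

I could not call it an activator on that reading. My settling period is a preincubation, and PCO4 held with an unreactive mimic runs several times faster than PCO4 held alone. When mimic and substrate arrive together, the gain is under twofold or absent. Order of addition is the likely reason, but I need a direct comparison to establish it.

I will put mimic in the chamber for one run and in the substrate syringe for another, matching waits and final concentrations. Each slope gets divided by its own solvent control. Equal ratios would mean order is irrelevant for this peptide. An unrelated peptide at the same concentration will show any nonspecific lift.

My solvent control also waits, so it could be losing activity. I therefore need runs started by injecting freshly diluted enzyme into a settled chamber, with and without mimic. If preincubated enzyme beats both and the held control, that points to activation. If it merely approaches fresh enzyme while the held control drops, protection suffices, and I will fix the holding conditions before testing more peptides.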